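A mass spectrometrist would naturally assume that a sugar still attached to a protein still does its job. In one variant of alpha-1-antitrypsin, a fucose near the base of a sugar chain favours binding to elastase. Yet trim the chain's tips to simplify the spectrum, and that advantage vanishes, probably because the fucose works by positioning those tips.

Immunologists meet something similar. Antibodies can make white cells engulf malaria parasites at doses that do almost nothing for beads bearing the parasite's coat protein, possibly because the real coat is so densely arrayed. In both cases we keep the interesting component, discard its setting, and underestimate it.

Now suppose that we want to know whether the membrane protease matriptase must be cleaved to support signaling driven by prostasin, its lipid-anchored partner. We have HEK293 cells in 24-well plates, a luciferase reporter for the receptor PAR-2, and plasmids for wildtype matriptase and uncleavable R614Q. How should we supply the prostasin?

Notice that one participant normally comes attached to a surface. A surface crowds and orients molecules, so a marginal interaction can fail without it. Soluble prostasin would be our trimmed glycoprotein or our bead, with the membrane as the discarded setting. We might see nothing and declare cleavage essential.

The analogies can't tell us which variant will suffer, but here that is known. Wildtype responds to soluble prostasin, while R614Q stays at background. Coexpress active, anchored prostasin, and R614Q signals about as well as wildtype. The weakly active zymogen probably needs its partner in the same membrane, although dose and exposure time also differ.

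So supply prostasin as a full-length gene. Give each well 100 ng each of prostasin, matriptase, PAR-2 and inhibitor HAI-1 plasmids, with 50 ng of serum response element firefly reporter and 20 ng of Renilla. Include inactive S238A prostasin and dead S805A matriptase, which should both stay near background.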